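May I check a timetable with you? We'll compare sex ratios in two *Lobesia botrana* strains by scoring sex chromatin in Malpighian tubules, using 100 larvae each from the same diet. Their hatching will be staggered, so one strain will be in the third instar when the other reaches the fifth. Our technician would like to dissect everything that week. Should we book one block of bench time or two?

A single block matches the groups by calendar date while leaving them unmatched in development. Whenever a marker's visibility depends on maturity, that arrangement disguises an age effect as a group effect.

Your older strain would lose females to the male column, and could appear to have an inherited sex-ratio distortion. In this species the W body stands out in third-instar females, yet is tiny or absent in the much larger fifth-instar nuclei, where even an excellent negative slide can't establish maleness.

Book two blocks, timed to catch each strain around its third instar. In both, use brief Carnoy fixation and 1.5% lactic acetic orcein, read many nuclei per larva, and include independently sexed controls of that stage. If only the one week is available, allow extra time to sex the older larvae by their testes or ovaries.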